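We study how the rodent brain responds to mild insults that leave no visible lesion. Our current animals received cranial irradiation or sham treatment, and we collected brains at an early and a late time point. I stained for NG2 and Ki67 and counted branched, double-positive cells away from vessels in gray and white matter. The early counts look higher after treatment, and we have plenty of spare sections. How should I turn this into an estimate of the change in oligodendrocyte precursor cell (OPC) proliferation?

First find out how many of those cells are microglia. Dividing microglia can label for NG2 and usually stay branched, even in intact tissue. Avoiding vessels removes only the vascular cells, such as pericytes. Because irradiation can raise microglial division roughly eightfold, your treated counts may be inflated more than your sham counts.

1. Stain spare sections from treated animals and age-matched shams for Ki67, NG2 and Iba1 together. Do not substitute CD68, which misses many microglia.
2. Collect confocal stacks at steps of about 0.5 µm. Accept a marker only when it surrounds the Ki67+ nucleus, because NG2+ processes often touch microglia.
3. Classify every Iba1+ cell as a microglial cell or macrophage, whatever its NG2 signal. Call nonvascular NG2+/Iba1− cells presumptive OPCs.
4. Stain additional sections for NG2, Iba1 and PDGFRα. Nearly all NG2+/Iba1− cells should carry PDGFRα.
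5. Report both dividing populations per cubic millimeter, keeping regions, ages and time points separate.

For each group, calculate c, the fraction of NG2+/Ki67+ cells that are Iba1+. Then apply this formula:

Corrected fold change = pooled fold change × (1 − c_treated)/(1 − c_sham).

Measure c yourself, since the share of dividing microglia that label for NG2 is not established, and the evidence is limited to male rats after a single dose. Gray matter is probably more vulnerable because dividing OPCs are about ten times sparser there at baseline.

A real OPC increase may well remain, although it would not demonstrate population growth or new oligodendrocytes. If restaining fails, describe your counts as proliferating NG2+ cells that may include both OPCs and microglia.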